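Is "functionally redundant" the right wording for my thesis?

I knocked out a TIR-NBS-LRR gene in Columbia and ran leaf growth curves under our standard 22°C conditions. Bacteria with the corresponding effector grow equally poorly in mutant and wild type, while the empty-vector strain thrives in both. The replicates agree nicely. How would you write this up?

Most people assay at 22°C because heat weakens immunity, then call an unchanged mutant redundant. The flaw is that cool conditions also preserve backups that may disappear with very little warming. Columbia lacking RPS4 can match wild type against DC3000(avrRps4) at 22°C, partly thanks to the accession-specific gene SNC1, but lose all protection at 24°C. That receptor is therefore best measured near 24°C.

Pilot yours at both temperatures, for growth as well as infection. Monitor temperature beside the leaves and leave lighting and humidity unchanged. For each genotype, subtract the mean log10 effector count from the mean log10 empty-vector count. The mutant's shortfall in this protection, relative to wild type, is your gene's nonredundant contribution.

If both stay protected, edge warmer, provided wild type still resists. Reports vary between labs, and your receptor may behave differently, so confirm any gap independently.

Until then, write "not detectably required in Columbia at 22°C."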